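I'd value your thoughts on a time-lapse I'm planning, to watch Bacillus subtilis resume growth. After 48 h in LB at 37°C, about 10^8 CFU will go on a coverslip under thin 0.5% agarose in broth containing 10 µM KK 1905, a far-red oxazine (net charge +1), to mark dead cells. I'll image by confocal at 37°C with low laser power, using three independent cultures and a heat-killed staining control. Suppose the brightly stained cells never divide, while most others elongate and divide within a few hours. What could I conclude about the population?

Start with what reaches your coverslip. B. subtilis can lyse extensively during 48 hours in LB, and those cells vanish before you count them. Some survivors may be spores, although sporulation in LB is usually inefficient. Spores can bind dye on their coats and germinate late, so check for refractile bodies in transmitted light and score them separately.

Next, follow the dye from the pad into the cells. A cation can associate with living membranes as well as flood damaged cells, and your heat-killed control shows only that dead cells stain. However, if bright staining mainly marked healthy, energised cells, those cells should be among the dividers, and yours are not.

Could the dye itself stop growth at 10 µM? General toxicity large enough to change your reading is hard to reconcile with most cells dividing in its presence. It could still lengthen the lag or finish off injured cells, which a dye-free pad would reveal as earlier or more frequent division. At the final count, score only the starting cells, since daughters will quickly swamp the nondividers.

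You could reasonably conclude that the culture contains a mixture of viable cells that resume growth within hours and brightly stained cells that are very probably dead, with the dye distinguishing them usefully under these conditions. Report the fractions among cells still present at 48 hours, rather than as survival of the original culture. Leave any dim nondividers unclassified, as they could be dormant, slow or dead.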